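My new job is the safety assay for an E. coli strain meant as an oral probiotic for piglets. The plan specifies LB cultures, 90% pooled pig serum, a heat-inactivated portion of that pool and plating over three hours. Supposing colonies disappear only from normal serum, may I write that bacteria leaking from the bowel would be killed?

Most people would ask whether the cells simply die from handling, but the heated control covers that. I am less sure about letting flask-raised organisms speak for gut residents, since cells keep traces of how they last lived. Melanoma cells from overcrowded dishes, for example, remain viable but seed tumours poorly, probably having become more mature and slower growing. My rich broth could similarly produce poor survivors, and I would mistake that for safety.

I can't write that sentence yet. For unexplained reasons, E. coli killed after LB can multiply in serum after glucose minimal medium, and cells from mouse feces resemble the latter. That evidence is slight, and pigs need their own check. I'll dilute washed starters 1:100 into LB and M9 with 0.4% glucose, match growth phase, and go by the higher survival. If I can get gut-derived cells, I'll confirm with those, uncultured.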